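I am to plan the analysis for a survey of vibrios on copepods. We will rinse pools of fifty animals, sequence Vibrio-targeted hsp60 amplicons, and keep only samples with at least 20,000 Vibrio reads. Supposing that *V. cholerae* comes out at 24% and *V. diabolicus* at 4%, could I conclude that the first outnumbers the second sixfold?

Counting noise is the obvious worry, but it is negligible with that many reads. What bothers me is comparing unlike sequences after amplifying them together, since each can have its own consistent yield. I remember that PCR assays of gene copy number can miss a copy with an altered primer site while giving beautifully repeatable answers.

My ratio could be just as repeatable and far too high. In hsp60 sequencing, *V. cholerae*, like *V. vulnificus*, can reach 24% from about 10% of cells, while *V. diabolicus* falls severalfold. They might be equally numerous, though on copepods I can only suspect it.

Both inflated species have hsp60 on each chromosome, but primers may matter too, so I won't simply halve. I'll extract and sequence an even mixture of counted cells, divide my shares by its read-to-cell ratios, and rescale. I'll claim a difference only if it exceeds the errors left in similarly corrected uneven mixtures.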